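An analyst sequencing sugar chains expects an enzyme sold for a particular linkage to cut that linkage wherever it occurs. Bovine testis galactosidase, however, leaves the galactose-on-galactose caps of zebrafish egg chains intact. Standards digest normally, and the uncut chains are wrongly scored as lacking terminal galactose. A control vouches only for the form of the target that it contains.

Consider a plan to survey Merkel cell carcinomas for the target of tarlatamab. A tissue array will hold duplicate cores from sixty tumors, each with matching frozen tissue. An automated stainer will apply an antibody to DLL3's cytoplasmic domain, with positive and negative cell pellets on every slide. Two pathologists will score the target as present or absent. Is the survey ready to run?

Once again, a selective reagent checked on a standard is to judge diverse specimens, and whatever it cannot recognize will be called missing. The antibody takes the enzyme's place, the pellets are the standards, and a variant tail would be the resistant cap. Because the drug binds outside the cell, the survey could understate how many tumors it can recognize.

In small cell lung cancer, altered splicing of the DLL3 tail appears able to leave plentiful circulating tumor cells unstained although the cancer responds. That is grounds for checking Merkel tumors, so the plan needs amending. Replace "absent" with "cytoplasmic epitope not detected". Stain the next array section with a validated extracellular-domain antibody, and sequence the tail-encoding transcript region from the frozen tissue of tail-negative cases before declaring their target missing.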